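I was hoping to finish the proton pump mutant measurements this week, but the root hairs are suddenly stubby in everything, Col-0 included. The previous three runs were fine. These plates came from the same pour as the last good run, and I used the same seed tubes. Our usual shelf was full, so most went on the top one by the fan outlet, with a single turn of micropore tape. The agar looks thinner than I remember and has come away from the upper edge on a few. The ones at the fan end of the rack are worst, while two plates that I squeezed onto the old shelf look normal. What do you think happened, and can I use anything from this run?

Your plates most likely dried out in the draught from the fan. Thin agar pulling away from the edge, with the worst hairs nearest the outlet, fits that well. Water loss concentrates the medium and leaves a harder, drier surface, and root hairs are very sensitive to both. The two normal plates largely clear the seeds and the pour.

The top shelf may also be warmer or brighter. To check, leave a weighed, taped spare plate and a temperature logger on each shelf for two days, then reweigh. Compare light levels if you have a meter.

I wouldn't use any top shelf plates for the mutant comparison, even normalised to Col-0. Drying was uneven, and a proton pump mutant may respond differently to water stress. The two old shelf plates are usable as a small extra replicate if they include both mutant and Col-0. Record the exclusion by shelf, and check whether your three good runs already give you enough.

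Otherwise, resow now on fresh plates of equal volume, about 40 to 50 ml per 12 cm square, with Col-0 alongside the mutants on each. Use two turns of micropore and your usual shelf, even if that means smaller batches. If you must use the top one, shield the rack from the airflow and rotate positions daily. Avoid switching to Parafilm, which can trap ethylene and change hair length.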